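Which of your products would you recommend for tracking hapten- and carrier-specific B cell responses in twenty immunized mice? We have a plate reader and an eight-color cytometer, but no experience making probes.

I don't sell products, but I would buy ready-made probes. Assuming you immunize with NP-OVA, get NP-PE for hapten-specific cells and fluorescent OVA, such as the Alexa Fluor 647 conjugate, for carrier-specific cells. LGC Biosearch Technologies is the usual NP source, and Thermo Fisher sells labeled OVA.

Choose a lightly conjugated immunogen, because heavy haptenation lets NP-specific cells crowd out the carrier response. In early germinal centers, about three NP per OVA favors OVA binders, while about nine favors NP but leaves both measurable. Check the lot's ratio and pilot it in a few mice.

Add viability dye, B220, Fas, CD38 and IgD to the two probes, and spend the eighth channel on a second OVA color, since double staining separates rare binders from background. Titrate on immunized and naive spleens, starting around 1 µg/mL.

For ELISAs, buy low-ratio and high-ratio NP-BSA to follow affinity, plain OVA, anti-mouse IgG1-HRP and TMB. Coat at 2 to 5 µg/mL. One vial of each should cover twenty mice.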